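One setting applied to unlike candidates favours whichever it happens to suit. I met this twice in today's reading.

In platelet tests on citrated blood, calcium-containing saline gives a stronger response to the activator TRAP than plain saline does, provided the blood has rested. Minutes after collection, the order apparently reverses. Nobody knows why, but the shared delay picks the winner.

Lung cells taken from tissue need supporting fibroblasts in culture. Give stem-cell-derived lung cells the same support, for fairness, and they lose identity markers, so the two seem less alike than they are. The cases share only a pattern.

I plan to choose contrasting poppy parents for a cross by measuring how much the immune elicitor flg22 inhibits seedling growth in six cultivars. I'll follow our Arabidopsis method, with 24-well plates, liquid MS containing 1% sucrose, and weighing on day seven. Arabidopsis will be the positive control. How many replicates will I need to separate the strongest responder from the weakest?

Before counting wells, I notice that all six inherit one medium from another species. If a setting hampers candidates unequally, replication only makes a misleading ranking more precise. My medium corresponds to the blood's waiting time, or to the fibroblasts, and I could end up crossing two equally responsive parents.

The analogies can't name the ingredient. That comes from limited evidence in poppy, where 1% sucrose can hide inhibition and exaggerate cultivar differences while Arabidopsis responds normally. Perhaps sugar covers the cost of defence.

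Unlike the lung cells, my cultivars can probably still share one medium, provided it is sucrose-free. I'll first pilot 0% and 1% sucrose, each with water or 5 µM flg22, holding MS strength and medium replacement constant. Without sugar I expect roughly 25% inhibition. I'll weigh at least eight seedlings per treatment, repeat independently, and use the sucrose-free variation to set my final numbers.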